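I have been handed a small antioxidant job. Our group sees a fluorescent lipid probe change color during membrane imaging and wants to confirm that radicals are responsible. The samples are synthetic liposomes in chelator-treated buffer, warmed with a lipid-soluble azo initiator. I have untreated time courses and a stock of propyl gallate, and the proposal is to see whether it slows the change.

I will compare propyl gallate with matched vehicle and read slower probe oxidation as support for radical involvement. This reagent can mislead in starved cells, where it probably converts superoxide into H₂O₂ and so strengthens the signal for filopodia. My samples, however, are liposomes with an initiator that drives lipid peroxyl radical chains. They have no oxidases or peroxide signaling machinery, and propyl gallate intercepts exactly these radicals. The ordinary inhibition test fits, so I will run it with an initiator-free blank and compare initial rates.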